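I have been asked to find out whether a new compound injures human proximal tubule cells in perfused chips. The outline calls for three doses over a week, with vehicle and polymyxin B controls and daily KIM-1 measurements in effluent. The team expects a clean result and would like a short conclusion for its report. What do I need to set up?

What would a flat KIM-1 trace let me say? Very little by itself. C14 benzalkonium chloride and ochratoxin A can kill cells in tubule chips without clearly raising it. Mine may be harmless, but a polymyxin B response won't establish that, since it only shows that the marker responds to polymyxin B.

So I need to look at the cells, at every dose, in the chips that supplied the effluent. On the last day I'll stain with calcein AM, ethidium homodimer-1 and Hoechst 33342 and count at least three random regions per tubule, treating each chip as one replicate. Percent viability is 100 × (nuclei − dead cells) / nuclei. Detached cells won't be there to stain, so I must also compare total nuclei with vehicle.

I also need to know that the dose arrived. I'll request LC–MS/MS of inlet medium and effluent, with a cell-free chip to estimate device losses.

I'll write "no detectable injury" only if KIM-1 and the counts are both negative and exposure is confirmed.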